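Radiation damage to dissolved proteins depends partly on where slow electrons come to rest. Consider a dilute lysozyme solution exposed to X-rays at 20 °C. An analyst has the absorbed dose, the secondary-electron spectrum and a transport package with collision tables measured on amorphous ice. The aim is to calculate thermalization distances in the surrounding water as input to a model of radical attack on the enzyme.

The usual first attempt scatters electrons isotropically with the supplied tables. Ice elastic values deflect too weakly for the liquid, inflating distances especially below 20 eV, and rescaling cannot correct every energy. Substitute liquid-derived mean free paths, using σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and sample deflections from their matching distributions, weighted as (dσ/dΩ)sin θ. Because success varies among laboratories, verify the model against both photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV.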